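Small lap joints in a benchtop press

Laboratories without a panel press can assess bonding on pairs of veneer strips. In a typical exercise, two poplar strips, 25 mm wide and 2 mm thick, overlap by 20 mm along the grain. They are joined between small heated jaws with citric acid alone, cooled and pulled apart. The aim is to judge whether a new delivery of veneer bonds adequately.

The customary preparation is to dip both strip ends, which brings two coated surfaces together and leaves the dose uncontrolled. With this binder, such joints can delaminate, making good veneer look unsuitable. A lap specimen contains the same kind of interface as a full panel, and should likewise have one treated member and one left clean.

Apply 50% aqueous acid at 134 g/m² to the overlap of the lower strip only. An area of 500 mm² needs 67 mg, so use an analytical balance. Mark that strip, give both six hours at 60 °C and keep the partner free of stray solution.

Set the jaws to 180 °C. Force equals pressure times overlap area, so apply 750 N for 5 minutes, 1,500 N (3 MPa) for 10 minutes, then 750 N and 250 N for 2.5 minutes apiece. Divide breaking load by overlap area to obtain dry shear strength.

Treat these conditions as provisional. The harm from paired coatings is known only qualitatively and may reflect total dose. Replicate joints carrying 67/0, 33.5/33.5 and 67/67 mg will test that on your instrument.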